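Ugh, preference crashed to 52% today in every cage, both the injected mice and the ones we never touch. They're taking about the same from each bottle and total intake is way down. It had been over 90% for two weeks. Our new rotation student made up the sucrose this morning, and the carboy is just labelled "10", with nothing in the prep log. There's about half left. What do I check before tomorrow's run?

Check the carboy first, because it probably contains little or no sucrose. Equal drinking with low total intake is what you'd expect from two bottles of water, and the untouched mice rule out the injections. The "10" could mean 10 mM, which is only 0.34%, or 10 g/L when you wanted 10%.

1. Ask the student what they weighed, from which container, and into what volume, and have them show you the jar. Set the carboy aside, and don't taste it.

2. Put a drop on a refractometer, alongside water and a fresh standard. A 10% solution reads close to 10 Brix, 1% reads about 1, and 10 mM about 0.3. Alternatively, weigh 100 mL in a volumetric flask. At 10% it will be nearly 4 g heavier than water, but at 1% only about 0.4 g heavier.

3. If the reading is right, consider the wrong powder or diluent, since neither method identifies sucrose. High conductivity reveals salt or buffer. This is less likely, as mice usually avoid a bad-tasting bottle rather than split evenly.

4. If the solution checks out, test liquid from the cage bottles in case both were filled with water, and confirm that the spouts flow.

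5. Whatever you find, make tomorrow's batch yourself in a clean container, using your usual water. For 10%, dissolve 100 g and bring it to 1 L, or use 10 g for 1%. Rinse the bottles and spouts, and offer fresh solution to a couple of spare cages tonight if you have them.

Record today's run as a suspected preparation error and exclude it for all cages if confirmed. Treat tomorrow as a baseline check, expecting recovery within a day or two. If intake stays low on fresh sucrose, weigh the mice, check room temperature and light timing, and involve the vet. For future batches, have the student label the compound, concentration with units, date and initials.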